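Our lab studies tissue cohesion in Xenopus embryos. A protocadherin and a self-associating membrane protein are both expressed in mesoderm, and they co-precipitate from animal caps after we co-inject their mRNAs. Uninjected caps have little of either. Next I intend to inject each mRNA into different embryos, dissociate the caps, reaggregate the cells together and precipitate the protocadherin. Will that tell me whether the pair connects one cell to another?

The standard approach gives each population one protein, and its flaw is assuming that one per side is enough. Your protocadherin might require partner in the same membrane before it can hold a neighbour's copy. You would then get reliably empty lanes for a complex that mesoderm can assemble. Evidence for this behaviour is limited, but shared expression and self-association make it worth checking.

Keep your planned aggregate and add another. Inject one set of embryos with protocadherin and HA-tagged partner, and a second set with Myc-tagged partner alone. Use cytoplasmic tags that preserve binding motifs, and match expression between conditions. Reaggregate, precipitate the protocadherin and **read Myc relative to recovered protocadherin**. HA cannot tell you which cell supplied the partner.

Myc must exceed what you get with uninjected neighbours and with extracts pooled from separately cultured populations. Aggregates without protocadherin should give no band.

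A signal confined to the new aggregate supports an intercellular complex that needs partner in the protocadherin cell. The resident partner could simply be bridging to its counterpart, so avoid claiming direct binding.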